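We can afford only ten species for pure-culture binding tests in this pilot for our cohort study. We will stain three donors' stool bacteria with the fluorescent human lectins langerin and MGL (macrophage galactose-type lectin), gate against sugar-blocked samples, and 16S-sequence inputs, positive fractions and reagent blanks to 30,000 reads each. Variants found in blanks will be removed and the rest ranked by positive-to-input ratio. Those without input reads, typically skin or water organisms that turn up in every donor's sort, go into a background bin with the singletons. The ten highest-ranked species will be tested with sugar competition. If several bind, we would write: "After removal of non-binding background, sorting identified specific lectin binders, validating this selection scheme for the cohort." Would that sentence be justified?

I have two checks on specificity, the sugar-blocked gate and sugar competition in pure culture. The second also deals with cells that were merely carried through the sorter in clumps. If several species pass, I can call those cultured strains specific binders. The sentence also says that what was removed doesn't bind, so I need to know what lands in that bin.

At 30,000 reads, one input read represents about 0.003%. An organism at one in 100,000 has an expected count of 0.3 and will be missed about three times in four. If the gate takes, say, 1% of cells and that organism binds well, it could be enriched a hundredfold and give about 30 positive reads. Meanwhile, a species making up 10% of the input can't be enriched more than tenfold. Zero input reads with a solid positive count is therefore just what a rare, strong binder would produce. The rule could discard the very top of the ranking. Singletons worry me less, since one read supports no useful ratio.

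Does being a skin or water organism in every sort settle it? Contamination is plausible, because sorted fractions contain little DNA and reagent blanks may miss the sorter fluidics. But these variants survived blank removal, and a rare binder shared among donors would recur too. Origin also says little about binding. Langerin and MGL are found on immune cells in skin, so skin bacteria are credible ligands, and even a contaminant introduced before staining could be sorted because it binds.

Could the ten cultures expose such a mistake? They all come from the retained list, so several could bind whether the bin holds no binders or the best ones. The cohort would then inherit an exclusion that had never been tested.

The sentence isn't justified as written. I would give three of the ten slots to the most abundant recurring species in the bin, keeping seven for the top of the ranking. Sugar-inhibitable binding among those three would mean revising the rule before the cohort, though it wouldn't prove gut residence, and three negatives would give the rule only limited support. I would then report that "sorting identified candidates whose sugar-inhibitable binding was confirmed in culture", giving ranked and binned results separately.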